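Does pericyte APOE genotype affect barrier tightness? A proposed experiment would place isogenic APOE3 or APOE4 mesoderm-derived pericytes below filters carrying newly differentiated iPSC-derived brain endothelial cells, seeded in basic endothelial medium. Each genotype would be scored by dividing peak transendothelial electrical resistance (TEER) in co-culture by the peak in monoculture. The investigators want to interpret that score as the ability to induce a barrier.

A TEER ratio depends as much on its denominator as on its numerator, and here the denominator changes with seeding conditions.

Let R be the monoculture peak after seeding with the ROCK inhibitor Y-27632. Without it, fresh cells reach roughly R/2. Non-contact mesodermal pericytes bring either culture to about R. The same pericytes thus score R/(R/2) = 2 without inhibitor and R/R = 1 with it. The doubling likely represents recuperation from seeding. A genotype difference in the proposed score could lie entirely between R/2 and R, with neither genotype improving on a well-plated monolayer.

It follows that R must be measured. Seed one pool on collagen IV/fibronectin, with and without 10 µM Y-27632. Wash it out after 24 hours, and assign each set to APOE3 pericytes, APOE4 pericytes or none. Use one pericyte per five endothelial cells, keep endothelial medium throughout, and read daily for a week.

Calculate scores within each seeding condition. Call a genotype difference limited to untreated filters plating-dependent, and reserve claims of enhancement for treated co-cultures that exceed R.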